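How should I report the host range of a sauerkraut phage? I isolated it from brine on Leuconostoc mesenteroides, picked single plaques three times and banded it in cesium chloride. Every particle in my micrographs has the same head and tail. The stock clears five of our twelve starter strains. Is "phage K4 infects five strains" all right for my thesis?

Best answer: For now, write "stock K4 cleared five strains and may contain several phages." Distinct phages can look identical, band together and even stay together through repeated plaque picks, so you could be adding their host ranges together. How often this happens is unknown.

Sequence DNA from nuclease-treated particles of that stock, assemble all clean reads de novo and inspect every viral contig. If one genome explains essentially all viral reads at high depth, call it one phage. If several appear, test fresh plaques with PCR specific to each. Propagate and resequence those carrying one marker, or report co-occurring phages if the markers never separate.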